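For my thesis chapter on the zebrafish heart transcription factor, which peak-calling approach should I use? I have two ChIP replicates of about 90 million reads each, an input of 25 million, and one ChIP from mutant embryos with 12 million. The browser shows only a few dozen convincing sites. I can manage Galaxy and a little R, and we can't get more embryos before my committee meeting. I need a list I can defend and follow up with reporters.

Use MACS2 in Galaxy on each replicate against the input, keep the reproducible peaks with IDR, and use the mutant as a specificity check. A few dozen strong sites is plausible, especially from whole embryos, where heart cells contribute little of the chromatin.

- Filter all four libraries alike, removing duplicates, mitochondrial reads and alignments with mapping quality below 30.
- Call narrow peaks with a genome size of about 1.4e9, using paired-end mode if applicable. For single-end data, skip model building and set the extension to your fragment length, since few peaks make a poor model.
- Call at p = 0.01 and apply an IDR cutoff of 0.05. IDR can fit badly with so few real sites, in which case keep peaks reaching q < 0.05 in both replicates.
- Count reads within 200 bp of each summit in every library, and normalise to total filtered reads. Put sites depleted in the mutant in your top tier, discard those equally enriched, and mark those with too few reads as unresolved. This assumes the mutant lacks the epitope or cannot bind DNA.
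- Inspect every survivor for repeats and input pileups, then check for a central motif with MEME-ChIP.

Your main limitation is control depth. MACS2 scales the larger library down by default. Scaling up invites false peaks, and using the mutant as the calling control would cost even more sensitivity. If any input or mutant library remains, sequencing it deeper needs no embryos and is the best improvement available.

With few sites, scaling down a much deeper ChIP can lose peaks that subsampling keeps. Your 3.6-fold gap may be too small to matter, so check. Before removing duplicates, draw five random 30 million read subsets per replicate with Samtools view, then filter and call them at q < 0.05. If they consistently give more peaks than the full library at that cutoff, run the relaxed calls and IDR on subsets instead, still requiring support from both biological replicates.

For reporters, choose six to ten top-tier sites, favouring those with a motif, open chromatin in published heart ATAC-seq and a nearby cardiac gene. Clone about 500 to 1,000 bp around each summit into a Tol2 minimal-promoter vector, alongside motif-mutated versions and an empty control. Present the list as high-confidence sites, with the number surviving each filter.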